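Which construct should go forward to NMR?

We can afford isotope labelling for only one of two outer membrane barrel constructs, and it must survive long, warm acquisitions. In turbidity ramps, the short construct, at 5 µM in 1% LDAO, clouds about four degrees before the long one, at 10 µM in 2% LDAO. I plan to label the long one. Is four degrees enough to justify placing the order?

Hold the order, because concentration could explain that gap. Although your ratios match, doubling both ingredients can raise the midpoint. Extra detergent seems to outweigh extra protein even when micelles are already plentiful.

Evidence across proteins is thin, so test yours. Scan 5–25 µM protein at 1% LDAO, and separately scan 2.5–20 µM with LDAO rising proportionally from 0.5% to 4%. Run both, since the first may trend down while the second trends up. Then compare the constructs at identical concentrations and heating rate, and test the winner unlabelled under your NMR conditions.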